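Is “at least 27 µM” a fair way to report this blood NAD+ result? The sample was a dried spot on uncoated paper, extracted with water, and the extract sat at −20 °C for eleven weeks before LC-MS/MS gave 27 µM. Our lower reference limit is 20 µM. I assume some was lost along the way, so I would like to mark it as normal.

No, that result is not a lower bound. Losses occur on the paper, but NAD+ in a frozen aqueous extract can increase to double or more. Blood below your limit could therefore read 27 µM, and no fixed factor reliably corrects it.

Report that deficiency cannot be excluded. Obtain another sample, preferably on a guanidinium-coated card, or use a spare spot kept under validated conditions. Run the new extract at once, or bring it to 67% acetonitrile with two volumes of solvent before storing it. Treating the old extract now will not restore its original value.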